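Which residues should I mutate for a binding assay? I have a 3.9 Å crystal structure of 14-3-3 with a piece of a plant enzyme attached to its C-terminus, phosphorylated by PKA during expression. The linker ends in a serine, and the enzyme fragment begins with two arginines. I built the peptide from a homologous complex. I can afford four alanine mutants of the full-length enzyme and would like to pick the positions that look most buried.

That serine immediately before the arginines deserves attention. Read backwards, it resembles a kinase site, and it may have been phosphorylated and bound in reverse. Your buried positions would then be misassigned. Before ordering mutants, omit the peptide and count residues along the density from each nearby subunit's conserved C-terminal tryptophan to the phosphate. An unbroken route too short to reach the enzyme's serine suggests linker binding. Refine both candidates in both orientations. Precedent is slim, so check with a linker lacking serine and threonine, and choose mutants once the assignment holds.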